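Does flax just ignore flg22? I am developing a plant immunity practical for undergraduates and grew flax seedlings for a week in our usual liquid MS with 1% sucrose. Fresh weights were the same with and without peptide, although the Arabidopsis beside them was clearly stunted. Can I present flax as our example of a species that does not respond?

Not yet. Sucrose can mask this response in poppy while Arabidopsis still responds, so your control cannot vouch for the medium. Whether flax behaves likewise needs testing. Cross 0% and 1% sucrose with water and 5 µM flg22, using at least eight seedlings per group and identical MS strength and medium replacement. Repeat independently, calculating percent inhibition within each medium and run as 100 × (1 − mean treated weight / mean mock weight). Adopt whichever medium gives healthy controls and repeatable inhibition. If neither does, check the reactive oxygen burst before declaring flax insensitive.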